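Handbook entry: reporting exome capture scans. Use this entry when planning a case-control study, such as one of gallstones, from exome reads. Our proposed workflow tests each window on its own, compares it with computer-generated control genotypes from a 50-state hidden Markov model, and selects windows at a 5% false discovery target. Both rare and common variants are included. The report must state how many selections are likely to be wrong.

1. Hold off multiplying the list length by 5%. With these controls, called knockoffs, separate window tests exceed the target for both variant classes in thinned, simulated European-like sequences. Any similar excess in real exomes would make that product too small.
2. Simulate a few hundred case-control traits on a typical 200 kb region of your normally prepared genotypes. Assigning the causal variants yourself makes mistakes visible.
3. Run the workflow and average the proportion of selected windows without a causal variant, scoring empty lists as zero. Separate rare from common variants so that neither masks the other.
4. Raise the effects and repeat if hardly anything is selected, because empty lists flatter any method.
5. Retain the workflow if both averages meet 5% within simulation error.
6. Otherwise, report the simulated rate or try sequential regression knockoffs, which hold the target in those simulated sequences. Keep one variant per cluster at |r| > 0.75, regress each on its neighbours and their knockoffs, and add permuted residuals to the fitted values, making five sets jointly. Repeat steps 2 to 5 before adopting them.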